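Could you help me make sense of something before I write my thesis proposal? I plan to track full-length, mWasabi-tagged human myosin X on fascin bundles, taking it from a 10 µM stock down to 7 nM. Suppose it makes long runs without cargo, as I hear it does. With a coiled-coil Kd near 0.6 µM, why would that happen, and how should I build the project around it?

Expect those runs. Freshly diluted, this protein walks along both bundles and single filaments with no cargo, activating lipid or zipper added.

The reason is unsettled. Dimers may assemble in the stock and last long enough after dilution to be filmed. Alternatively, the roughly 2% dimer predicted at equilibrium might supply the runs. Either way, a Kd for the isolated coiled-coil doesn't tell you whether the whole protein will give enough events to measure.

Start by collecting motility data. Dilute to 7 nM in buffer containing 0.5 µM calmodulin, 50 mM KCl and 1 mM ATP at pH 7.0, load at once, and record by TIRF at 30 °C. Runs on bundles should average about 2 µm.

Then ask whether timing matters. Prepare a fresh dilution and one aged 30–60 minutes, both with BSA in low-binding tubes, and count runs per micrometre of actin per minute in unbleached fields. A decline would fit carried-over dimers without proving that explanation.

Base the proposal on the full-length motor, and present the source of its runs as a question to investigate.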